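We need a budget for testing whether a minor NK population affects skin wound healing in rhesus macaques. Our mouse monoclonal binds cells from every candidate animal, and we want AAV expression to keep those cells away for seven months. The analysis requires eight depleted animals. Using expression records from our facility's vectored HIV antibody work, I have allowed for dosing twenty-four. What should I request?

Request a small pilot before tripling enrollment. HIV antibodies carry unusually heavy mutation, which correlates with anti-drug responses, so their failure rate may badly overstate yours. Mouse variable domains can sustain months of depletion.

Join yours, unaltered, to rhesus IgG1-LS constant regions, include three miR-142 target sites, and give seronegative animals intramuscular AAV9 at 3 × 10^12 genome copies/kg without immunosuppression. Follow cell counts, serum antibody, and anti-drug responses for seven months. Then budget eight divided by the fraction still depleted, plus spares, since experience is limited and small pilots are imprecise.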